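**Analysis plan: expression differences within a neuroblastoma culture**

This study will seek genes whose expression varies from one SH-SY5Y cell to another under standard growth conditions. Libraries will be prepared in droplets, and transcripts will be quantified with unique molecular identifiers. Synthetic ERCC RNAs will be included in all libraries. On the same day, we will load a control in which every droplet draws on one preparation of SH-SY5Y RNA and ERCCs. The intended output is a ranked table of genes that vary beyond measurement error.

**Rationale.** Measurement error will not be estimated from the ERCCs by default. In certain droplet controls with identical input, they vary more than the sample's own genes, which approach Poisson behavior (variance equal to mean) after adjustment for droplet totals. An ERCC-based model overestimates gene noise in those cases. Because outcomes are mixed across laboratories, we will select the model from our own control.

**Adjustment for totals.** For each of the n control droplets, N_i will be the summed count of human genes. All variance estimates will use these totals, since their spread creates most of the apparent excess noise in unadjusted control counts.

**Statistic.** For every gene and ERCC, with count k_i in droplet i, we will compute:

M = Σk_i/ΣN_i

V = ΣN_i(k_i/N_i − M)²/(n − 1)

The ratio V/M, expected to be near 1 under Poisson sampling, will be displayed against mean count, μ. The two classes of RNA will be compared over the same range of μ.

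**Model selection.** One of three rules will apply.

1. If neither class departs from 1, the baseline will be V = M, and the ERCCs will be retained.
2. If the ERCCs alone are elevated, they will be excluded, and the baseline will remain V = M.
3. If genes are clearly elevated, we will estimate an extra-noise parameter, φ, by fitting V/M = 1 + φμ to genes only.

A small excess confined to genes above roughly 0.1% of total counts will not trigger the third rule.

**Reporting.** Genes will be ranked by V/M calculated in cells. The control omits any noise from cell lysis, and the accuracy of Poisson-based gene selection remains an open question, so candidates will also face a raised threshold. We will begin with 1 + 0.01μ, substituting the fitted curve wherever it is higher. Genes clearly exceeding that threshold will form the primary table.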